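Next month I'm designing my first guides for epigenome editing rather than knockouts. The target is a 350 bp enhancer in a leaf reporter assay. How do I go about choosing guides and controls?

I'd tile the enhancer with four to six guides, roughly 50 to 80 bp apart and including a central one, and test them separately as well as pooled, since editing can be very local. Position matters more than it does for knockouts, and cutting scores are only a rough guide to dCas9 performance.

Use CRISPOR or CRISPR-P to list NGG sites on both strands of the sequence actually in your reporter. Choose 20 nt spacers with about 40 to 60% GC, no run of four Ts and no strong hairpins, and check for matches in the host genome and all your plasmids, especially the normaliser. Express them from U6 promoters or a tRNA array. For a methyltransferase, place guides beside important motifs, since bound dCas9 shields the DNA beneath it, and make sure there are suitable cytosines nearby (CG for MQ1). If the enhancer is too AT-rich, use flanking sites or a relaxed-PAM variant.

The essential control is a catalytically dead effector with the same guides, because dCas9 binding alone can repress an enhancer. For a nonenzymatic domain, use dCas9 without it. Also include the active editor with an equal number of non-targeting guides, and the reporter with no editor, to reveal untargeted effects. A reporter lacking the target sites tests specificity, and a previously validated guide and reporter pair makes a negative result easier to interpret.

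If your mark is DNA methylation, also test demethylation with dCas9 fused to the TET1 catalytic domain, alongside its dead version. The leaf may methylate an infiltrated reporter itself, leaving a methyltransferase little to add and making a responsive enhancer look insensitive.

For benthamiana infiltration, put firefly and Renilla on one T-DNA, use an OD of about 0.1 for the reporter and 0.3 for the editor, and hold total OD constant. Compare test and control on opposite halves of a leaf across six to eight plants, sampling on days three and five. Confirm by bisulfite sequencing or ChIP that the mark changed relative to non-targeting guides, remembering that leftover Agrobacterium plasmid dilutes apparent methylation.

While you're waiting, compare the enhancer reporter with its minimal promoter alone. For repression I'd want at least fivefold stimulation, or even good guides will have little signal to remove.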